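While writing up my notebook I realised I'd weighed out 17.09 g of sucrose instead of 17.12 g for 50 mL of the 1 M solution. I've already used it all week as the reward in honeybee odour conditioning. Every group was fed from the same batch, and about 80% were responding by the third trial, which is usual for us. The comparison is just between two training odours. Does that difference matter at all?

No, it doesn't matter. You made a 0.998 to 0.999 M solution, less than 0.2% below target, which is comparable to the uncertainty in making up 50 mL and far too small to affect the bees' learning.

Every group had the same batch, so it can't have biased the comparison between odours, and your usual 80% response by the third trial shows the reward was doing its job.

Record the actual 17.09 g in your notebook, call it 1 M in the methods, and keep all the data.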